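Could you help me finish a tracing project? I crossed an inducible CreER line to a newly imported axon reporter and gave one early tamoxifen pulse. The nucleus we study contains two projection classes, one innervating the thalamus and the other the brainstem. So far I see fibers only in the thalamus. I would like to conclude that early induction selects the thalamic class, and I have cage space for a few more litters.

Spend those cages on testing the reporter. If it expresses poorly in brainstem-projecting neurons, they could be tagged yet invisible in every additional litter.

First, induce when a broad, directly Cre-dependent nuclear reporter shows that class recombining abundantly. If your tracer still shows no brainstem axons, the early negative is uninformative. Then repeat the early pulse with a reporter at another locus, holding driver, dose and timing constant. Brainstem axons traceable to labeled source neurons outweigh the original blank. Until then, report thalamic projections detected with this reporter, adding that other populations may be tagged.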